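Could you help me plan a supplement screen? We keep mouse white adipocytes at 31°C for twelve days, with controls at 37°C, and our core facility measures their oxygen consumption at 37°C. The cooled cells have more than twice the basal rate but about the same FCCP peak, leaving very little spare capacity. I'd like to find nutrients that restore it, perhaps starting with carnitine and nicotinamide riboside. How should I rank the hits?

Traces like yours can arise when cool-adapted adipocytes are warmed for measurement. Their basal increase persists, but a maximum that exceeds the controls' at 31°C can merely match it at 37°C. You may have no deficit to rescue.

Before ordering supplements, have the facility run both groups together at each temperature. Subtract the rotenone/antimycin background, normalize to DNA, and compare maxima and reserve (maximal minus basal) within each run. This check matters because the effect is documented in only one laboratory. Screen only if a reserve deficit remains at 31°C, and rank hits there.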